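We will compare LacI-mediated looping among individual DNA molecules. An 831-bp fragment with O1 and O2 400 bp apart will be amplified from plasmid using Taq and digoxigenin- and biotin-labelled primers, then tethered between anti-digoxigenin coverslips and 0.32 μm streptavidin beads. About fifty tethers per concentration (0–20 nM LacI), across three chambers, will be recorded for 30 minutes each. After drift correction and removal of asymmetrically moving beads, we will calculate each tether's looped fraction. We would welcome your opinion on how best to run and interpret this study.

A tethered bead explores a region set by the length of its DNA. When one LacI tetramer bridges O1 and O2, it takes about 400 bp out of this 831-bp tether, and the bead's excursion drops. Each trace therefore reports the switching of one molecule, including any sequence errors it carries.

Could Taq errors make those molecules behave differently? At roughly one error per 1,000 to 2,000 bases in the final product, many will carry a substitution somewhere, but a single change in the spacer or flanks will barely affect looping. The sensitive target is about 40 bp of operator sequence. That implies roughly 2–4% of molecules, or one or two tethers in fifty, and not every such change will weaken binding much. This could give an occasional outlier, but it cannot generate a broad spread or move the median appreciably. The preparation is suitable as planned.

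Use the protein-free recordings to establish the unlooped excursion, and ideally record a short baseline for each tether before adding LacI. Calculate root-mean-square excursion over windows of a few seconds, assign states by a consistent rule, and divide looped time by total usable time. If two looped levels appear, count both as looped.

Expect no looping without LacI, a rise to a maximum at intermediate concentrations, and a decline once separate tetramers occupy the two operators. Plot every tether at each concentration, marked by chamber. Individual fractions may scatter widely, because dwell times of tens of seconds to minutes allow only a limited number of switches in 30 minutes. Compare that scatter with simulated 30-minute traces from identical molecules, and compare the two halves of each recording. Spread that matches the simulation reflects ordinary stochastic switching, while excess spread that persists across both halves indicates long-lived differences among tethers.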